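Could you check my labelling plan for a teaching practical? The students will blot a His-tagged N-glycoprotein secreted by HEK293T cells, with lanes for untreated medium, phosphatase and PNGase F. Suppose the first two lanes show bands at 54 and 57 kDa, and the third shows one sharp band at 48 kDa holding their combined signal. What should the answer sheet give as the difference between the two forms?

The two forms differ in their N-glycans. Separate digests become inconclusive when a doublet survives each of them, because such a pair, in an N-glycoprotein expressed in cultured human cells, can still merge when PNGase F and phosphatase are combined. Your pair merges with PNGase F alone. Removing the glycans removes the difference, which is a positive result and leaves no surviving doublet to explain. Keep your three lanes as planned, and write "differently N-glycosylated forms of the same protein" on the answer sheet.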